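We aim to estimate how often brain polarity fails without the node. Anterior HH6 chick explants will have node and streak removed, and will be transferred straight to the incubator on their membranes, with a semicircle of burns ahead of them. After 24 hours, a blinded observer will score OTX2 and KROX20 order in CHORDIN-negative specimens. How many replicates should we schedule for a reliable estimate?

Before choosing a number, consider that the scored tissue is cut down the middle and only partly fenced in. Pieces that are free to move can reverse their order simply by growing. Because that error is built into each preparation, replication only measures it more precisely.

A semicircle lets the extraembryonic tissue spread, and your slot remains open. The neural halves can therefore advance, collide and double back into it, often placing OTX2 behind KROX20. Your observer would count these as polarity failures, inflating the estimate however many you ran.

Schedule a mounting pilot first, cutting out the emerging axial mesendoderm along with the node, since it also expresses CHORDIN. Clear yolk and saline, press the sides together with an eyelash knife, and burn spots at about 250°C around the full perimeter, close to the tissue. Choose a distance that maintains contact without scorching, and record each orientation. This lets the midline heal and preserves the axis. There is no measured inversion rate to borrow, so base your sample size on these closed explants, using time-lapse imaging to investigate any remaining reversals.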